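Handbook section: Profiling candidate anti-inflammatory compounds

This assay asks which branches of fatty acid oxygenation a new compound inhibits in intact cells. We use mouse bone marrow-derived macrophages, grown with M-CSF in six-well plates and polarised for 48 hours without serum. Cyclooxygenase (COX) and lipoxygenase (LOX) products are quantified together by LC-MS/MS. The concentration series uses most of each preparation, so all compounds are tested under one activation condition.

The customary activator, A23187 at 2.5 µM for 15 minutes, can leave these cells making too little product for inhibition to be measurable.

1. Activate instead with ready-made, sterile-filtered Staphylococcus aureus-conditioned medium, which generally raises COX and 5-, 12- and 15-LOX products much further. Reserve one batch, because potency may vary.
2. Test it on untreated cells first, because support is limited and differs among labs. Each class's protein-normalised amount, divided by its broth control, should clearly exceed one. Otherwise, titrate dose and duration.
3. Preincubate cells with compound or solvent in 1.5 mL PBS with 1 mM calcium chloride, allowing uptake.
4. Add 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Run 1% uninoculated broth controls and cell-free stimulus blanks to reveal background.
5. Stop synthesis by pipetting supernatants into 3 mL ice-cold methanol with deuterated standards. Precipitate protein for over 2 hours at −20 °C, then centrifuge, acidify and extract on C18.
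6. Measure viability, because cell death can mimic inhibition.

Platelet-activating factor needs another assay, since neither activator raises it much here.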